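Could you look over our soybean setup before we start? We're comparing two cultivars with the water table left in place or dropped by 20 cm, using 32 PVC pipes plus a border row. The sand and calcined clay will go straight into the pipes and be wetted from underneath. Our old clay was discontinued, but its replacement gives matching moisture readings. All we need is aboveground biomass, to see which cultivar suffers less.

Fit all the pipes, border row too, with open-ended polyethylene liners before adding the mix. They matter for aboveground biomass because soybean in bare PVC can stay small and root shallowly, compromising your watered controls. This is known from just one system, so you can check yours by measuring shoots and root depth in lined and bare replicates.

Also, hold the main experiment until soybean has matured healthily in the replacement clay. Matching moisture readings won't reveal a product that causes leaf necrosis or kills plants early.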